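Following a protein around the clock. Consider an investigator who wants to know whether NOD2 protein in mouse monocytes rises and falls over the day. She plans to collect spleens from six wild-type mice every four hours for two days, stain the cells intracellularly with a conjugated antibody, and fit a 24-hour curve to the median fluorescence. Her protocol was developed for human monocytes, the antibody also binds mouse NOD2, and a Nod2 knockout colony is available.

A time course can reveal a rhythm only if the stain rises above background. An antibody can bind the correct protein and still fail this requirement. Lrrk2 provides an example: wild-type mouse spleen cells contain too little for conjugated c41-2 to distinguish them from knockouts, whereas myeloid cells from overexpressing WT-Lrrk2 BAC mice stain specifically. Cultured mouse macrophages have only about a fifth as much Lrrk2 as human ones, which shows why a human protocol deserves a fresh test.

NOD2 may or may not share this difficulty. If it does, a flat curve would be mistaken for constant expression, and any daily change in background could be mistaken for a rhythm. The investigator should proceed as follows.

1. Collect spleens from two or three wild types and two or three knockouts. Sampling at two opposite times of day reduces the risk of testing only at a trough.

2. Add a positive control rich in the protein, such as cells transfected with mouse Nod2, with untransfected cells for comparison.

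3. Stain the samples in one run, titrating the antibody. For spleen, gate on live CD45-positive, CD11b-positive cells and then on monocytes.

4. If the positive control fails, correct the staining before drawing conclusions about abundance.

5. If wild types separate clearly from knockouts, proceed with flow. Include time-matched knockouts in every run, and fit the curve to the wild-type monocyte median minus the knockout monocyte median.

6. If only the positive control stains specifically, try immunoblotting purified monocytes, again with knockout controls. An overexpressing mouse, analyzed with the same subtraction, is a workable solution for Lrrk2. A NOD2 equivalent would need its own validation, and its results would have to be reported as overexpression, with no assurance that the transgene keeps native time.

Because her question concerns the natural rhythm, she should run the pilot first, choose immunoblotting as her fallback, and order the full cohort once one assay distinguishes wild type from knockout.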